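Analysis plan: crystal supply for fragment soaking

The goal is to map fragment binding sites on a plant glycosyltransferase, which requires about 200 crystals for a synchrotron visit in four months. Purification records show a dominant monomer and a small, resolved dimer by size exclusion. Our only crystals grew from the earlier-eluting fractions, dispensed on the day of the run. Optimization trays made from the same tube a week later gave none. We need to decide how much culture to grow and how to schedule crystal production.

Supply probably depends on freshly separated dimer, so we will test that before enlarging cultures or changing conditions. The stored tube may have re-equilibrated. The purification traces may also greatly understate dimer yield, because a minor peak can become the main one within days at 4 °C.

Half of the next batch will be fractionated at once, with both species tried in the hit condition and reinjected after one and three days. The other half will stand at 4 °C and several mg/mL. Constant daily injections, over three days or longer, will give f = dimer area / summed monomer and dimer areas. When f stabilizes, we will separate this portion and immediately set matched trays from each peak. Growing void material or falling recovery will end the hold early.

Culture volume will be based on obtainable dimer, estimated as aged protein mass × final f × fractional recovery. The approach has slender support, so scale-up awaits this check.

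If it succeeds, every production round will age first, separate second and dispense immediately. Pools will never be merged. Promptly frozen aliquots may substitute once a thawed sample passes a column check.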